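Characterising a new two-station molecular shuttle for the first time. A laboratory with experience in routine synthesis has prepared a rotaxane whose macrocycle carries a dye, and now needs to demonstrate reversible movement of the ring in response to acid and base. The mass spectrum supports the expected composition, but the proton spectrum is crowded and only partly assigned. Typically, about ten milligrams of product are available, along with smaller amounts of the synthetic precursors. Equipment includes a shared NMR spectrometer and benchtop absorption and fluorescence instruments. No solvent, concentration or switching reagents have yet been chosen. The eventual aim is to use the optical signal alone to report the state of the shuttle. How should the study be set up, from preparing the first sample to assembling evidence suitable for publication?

Establish the ring's position by NMR first, then calibrate the optical signal against it. Assuming an ammonium station, start with about 2 mg in 0.6 mL of dry CD3CN, which dissolves most hexafluorophosphate salts and avoids the acid found in aged chloroform. Use CD2Cl2 if solubility or station binding is poor.

Rehearse the switching on the free axle. Try 1.1 equivalents of DBU followed by equimolar trifluoroacetic acid, using 0.1 M stocks. A phosphazene base helps if deprotonation is incomplete, while triflic acid is better if trifluoroacetate pairing prevents recovery of the original spectrum.

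Assign both rotaxane states using COSY, HSQC and HMBC, comparing them with the free ring and with the axle in both protonation states. These comparisons separate ring movement from deprotonation alone. ROESY, with 200 to 300 ms mixing, should show ring contacts moving from one station to the other. Book overnight runs, and change temperature or solvent if key signals overlap.

If your dye is a flexibly tethered porphyrin and the second station is N-methyltriazolium, expect base to move the N-methyl downfield instead of the usual upfield, probably because shuttling loosens a fold in which the porphyrin shields it. Rely on the triazolium CH and the CH2 groups beside each station. Check the ROESY for contacts between dye and axle too, since folding can also reverse the expected optical response.

For optical work, dilute aliquots of each NMR state into the same solvent, in spectroscopic grade, to roughly 1 to 10 µM. Keep absorbance below 0.1 and excite at an isosbestic point if available. Titrate afresh, because trace acid and water matter much more at this dilution. Treat the dye-bearing ring identically, both alone and mixed with axle, since a direct response to the reagents could masquerade as shuttling. If it responds, try milder reagents or make a single-station control.

For publication, show that the optical response tracks the NMR populations at several intermediate points, ideally measuring the same solution in a short-path cell. A ratio of two wavelengths makes the most reliable readout. Add five to ten switching cycles corrected for dilution, triplicate optical measurements, high-resolution mass data and DOSY evidence that ring and axle diffuse together.

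Reserve half the material, and record the carbon spectrum before adding any reagents, while the sample is still easy to recover.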